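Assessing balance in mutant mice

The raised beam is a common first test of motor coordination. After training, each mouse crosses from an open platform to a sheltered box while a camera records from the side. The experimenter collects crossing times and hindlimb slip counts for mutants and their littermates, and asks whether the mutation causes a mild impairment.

An impaired mouse can sometimes crawl across about as fast as a healthy one walks. Before interpreting times or slips, therefore, label every trial, blind to genotype, as a walk (belly clear, paws on top), crawl (belly dragging or sides clasped) or failure (fall, jump or rescue). Divide each animal's walks by all its attempts. Compare this walking success, times and slips across several diameters, such as 12, 10, 8 and 6 mm, since differences may emerge only at intermediate sizes or the narrowest. Findings vary between laboratories, so compare your own crawled and walked times on the same beam.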